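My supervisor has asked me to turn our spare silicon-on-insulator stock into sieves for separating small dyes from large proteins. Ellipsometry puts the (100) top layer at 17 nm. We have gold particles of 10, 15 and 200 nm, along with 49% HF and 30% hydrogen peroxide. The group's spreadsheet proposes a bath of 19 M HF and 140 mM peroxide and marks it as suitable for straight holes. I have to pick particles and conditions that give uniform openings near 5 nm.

In a film this thin on oxide, a large gold particle can go on etching sideways even though it cannot go down. Ample oxidant seems to be what sustains that motion. Near 0.15 M peroxide, the product is a slit narrower than 10 nm and anything up to several micrometers long, which is useless for my size cutoff.

The spreadsheet presumably checks only that [HF]/([HF] + [H2O2]) exceeds 0.7. That test belongs to bulk silicon, and even 0.985 can fail on a thin film. My main change is thus to bring the peroxide down to roughly 20 mM while holding HF at 19 M. That means 10 µL of our peroxide stock for 1.6 mL of water and 3.2 mL of our HF, freshly mixed.

Particle choice comes second. The 10 nm gold is about 0.6 of the film thickness, below 0.8, so it would drop through and leave 11 nm holes. The 15 nm gold falls between 0.8 and 1.1 and might stay stuck. The 200 nm gold is well past 1.1 and should come away, leaving 4–5 nm openings. I'll use that and take a dark-field count first.

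After masking any backside oxide, I'll give a trial chip about one minute under 10–20 µL of etchant. Even these amounts demand full HF precautions, as a little on the skin can be deadly.

Then I'll look for slits across SEM fields several micrometers wide before magnifying. Should they appear, the next mixture gets 5 µL of peroxide with everything else unchanged. Stray surface tracks occur in good baths too, so I'll judge roundness by the oxide undercuts, which should be 200–300 nm circles in differential interference contrast. Their number gives my pore count, and TEM gives the size.

It is unsettled whether concentration or ratio is what really matters, so any move to weaker HF will mean repeating these checks.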